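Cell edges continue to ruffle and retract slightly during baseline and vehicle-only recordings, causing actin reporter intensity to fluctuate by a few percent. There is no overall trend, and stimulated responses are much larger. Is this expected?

Yes, that's expected. Healthy cells ruffle and retract constantly, which shifts actin reporter intensity by a few percent. With no trend in baseline or vehicle and much larger stimulated responses, you can carry on as you are. Normalize each cell to its average over several minutes of baseline, so that a single ruffle doesn't skew the starting value, and show the vehicle trace alongside the stimulated one.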